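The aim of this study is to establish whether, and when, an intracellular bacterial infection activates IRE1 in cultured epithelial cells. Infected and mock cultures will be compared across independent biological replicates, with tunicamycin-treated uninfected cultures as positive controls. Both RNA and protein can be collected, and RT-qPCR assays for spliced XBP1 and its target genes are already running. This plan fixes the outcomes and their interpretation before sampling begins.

**Primary outcome.** We will calculate (phospho-Ser724 IRE1/total IRE1 in infected cultures) ÷ (the same ratio in time-matched mock) from immunoblots at 1, 4, 8 and 22 hours. Lysates will contain phosphatase inhibitors, knockdown will confirm band identity, and replicate variation will define the threshold.

**Rationale.** Splicing alone could yield a false negative. It requires the ligase RTCB, which infection can lower, whereas IRE1 signalling to JNK proceeds independently of the RNase.

**Supporting outcomes.** Every harvest will include splicing, RTCB protein and phospho/total JNK. Dependence on IRE1 will be assessed with independent siRNAs, 0.5 µM KIRA6 and 25 µM 4µ8C. Kinase signalling should be sensitive to the first two and survive 4µ8C.

**Decision rules.** Each time point will be classified separately.

- Reproducibly increased phosphorylation will indicate active IRE1, whatever splicing shows.
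- Increased IRE1-dependent splicing will indicate an active RNase.
- If neither increases and controls work, we will report no detectable activation.
- Flat splicing without phosphorylation data will be recorded as undetermined.

**Uncertainty.** Reports conflict, so the analyst must verify any mismatch in this model. Attributing it to RTCB would require rescue.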